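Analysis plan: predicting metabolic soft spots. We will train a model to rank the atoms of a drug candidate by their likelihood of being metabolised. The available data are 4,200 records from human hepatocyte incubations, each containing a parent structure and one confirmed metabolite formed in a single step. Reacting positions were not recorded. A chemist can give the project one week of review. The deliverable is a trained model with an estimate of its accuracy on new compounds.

Training labels will come from maximum common substructure (MCS) alignment followed by chemical rules. The choice of alignment matters because our records omit co-reactants. RXNMapper can map an existing atom into an added group, probably because that group has no source, and our model would learn the resulting false sites. We would expect nearly twenty percentage points fewer exact labels from it. LocalMapper performs about as well as MCS. This ranking rests on one database, so we will verify it.

1. We will exclude multistep records, simultaneous transformations and chiral inversions, standardise charges and tautomers, compare heavy-atom counts and test subgraph containment.
2. Where a larger metabolite contains its parent, we will label atoms gaining a neighbour. Carnitine conjugation takes the carboxyl carbon. Glutathione will be detected beforehand, because bond orders can change, and the atom receiving its sulfur will be labelled.
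3. Where a smaller metabolite is contained in its parent, we will label the departing carbon at the cut, or the retained neighbour of a departing heteroatom. Ester hydrolysis takes the carbonyl carbon, or the phosphorus or sulfur of inorganic esters.
4. The remainder are complex. Oxidative dehalogenation takes the halogen-bearing carbon. For matching skeletons, we will label changes in hydrogen count or charge. Otherwise, a looser MCS will locate changed environments. Epoxide hydrolysis takes both carbons, and lactone hydrolysis takes the carbonyl carbon.
5. We will add symmetry-equivalent atoms and record each rule used.
6. The chemist will independently label a random sample of n = 1.96²p(1−p)/e² records, about 140 for accuracy p = 0.9 and margin e = 0.05. We will report exact, partial and neighbour-only matches separately for each mapper and inspect partial matches for borrowed atoms. Remaining review time will go to complex cases.

We will then train the model and test it on held-out parent compounds with manually checked labels.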